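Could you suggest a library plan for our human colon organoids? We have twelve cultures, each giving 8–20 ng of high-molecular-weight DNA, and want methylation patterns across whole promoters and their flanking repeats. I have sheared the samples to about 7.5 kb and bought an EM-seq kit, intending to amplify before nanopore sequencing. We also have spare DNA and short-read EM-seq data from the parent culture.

Denature in about 67% formamide at 80 °C, replacing the kit's 20% at 85 °C. With fragments this long, the kit's conditions tend to leave less library and more duplicates. The likely reason is that heat nicks strands between their adapters, after which no amount of PCR brings them back. Extra formamide lets you separate the strands with less heat.

1. Include an unmethylated spike-in, then carry out end repair, adapter ligation and TET2/BGT protection.
2. Clean up on beads, eluting in just 6.6 µL. If you end up with more, concentrate the entire eluate, since taking an aliquot discards unique molecules.
3. Bring the volume to 20 µL with 13.4 µL formamide.
4. Keep the tube at 80 °C for 10 minutes, then chill without delay.
5. Add the deamination reagents to a total of 100 µL and incubate as usual. Do not purify beforehand or cut back the formamide, because APOBEC works at the final 13.4%.
6. Purify the deaminated DNA and amplify with KOD One or another long-range polymerase that accepts uracil.
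7. Deplete short products using 0.82–0.9 volumes of ProNex beads, then prepare for sequencing.

A read N50 near 5 kb is a reasonable expectation, provided the DNA is sound. This will not rescue a degraded extract. Check the spike-in for unconverted cytosines, which would inflate your methylation calls, and compare the parent culture's profile with your short-read data.

The evidence is narrow and does not separate the effects of solvent and temperature. Your spare DNA lets you run both conditions side by side with identical PCR cycles. Do that first if your kit has a different enzyme formulation or a smaller deamination volume. Assess duplicates and CpG coverage after downsampling to a common depth, since a richer library can produce slightly less raw sequence.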